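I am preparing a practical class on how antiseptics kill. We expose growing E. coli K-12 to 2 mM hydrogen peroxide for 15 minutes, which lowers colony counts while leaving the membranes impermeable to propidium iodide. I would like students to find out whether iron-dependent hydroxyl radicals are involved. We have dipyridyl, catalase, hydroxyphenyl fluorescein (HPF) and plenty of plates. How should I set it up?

Most people would add dipyridyl and look for improved survival, and that is the right choice here.

The test can mislead with membrane-active compounds. In their presence, dipyridyl that is harmless alone can increase radical signal, DNA damage and killing, so failed rescue needs proof of suppression in co-treated cells and an anaerobic cross-check. Your treatment is low-dose peroxide that leaves membranes intact. It reacts directly with loose ferrous iron, which is the pool that dipyridyl binds. Go ahead with the ordinary rescue assay.

1. Grow at least three independent cultures to early exponential phase. Match their densities, because dense suspensions consume peroxide faster.
2. Divide each culture among 0, 250 and 500 µM dipyridyl, keeping the solvent concentration equal. Allow about ten minutes for the chelator to enter.
3. Split each portion again. Add freshly diluted peroxide to 2 mM in one tube and the same volume of water to the other. The water tubes show whether dipyridyl itself affects viability.
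4. After 15 minutes, dilute into buffer containing catalase so that every exposure ends on time.
5. Plate serial dilutions, incubate overnight and count colony-forming units (CFU).
6. For each dipyridyl concentration, calculate log10(CFU with water / CFU with peroxide). Have students plot each culture separately so that they can see the variation.

A smaller log reduction with dipyridyl supports a contribution from iron-dependent radical chemistry, and students can report it in those words. If your rehearsal shows no protection, first check the chelator stock and the order of addition.

Results with other antibacterials are mixed across laboratories, so the class should not generalize to every antiseptic. Anyone who later tries a detergent should check it for themselves, using HPF during co-treatment and a comparison without oxygen.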